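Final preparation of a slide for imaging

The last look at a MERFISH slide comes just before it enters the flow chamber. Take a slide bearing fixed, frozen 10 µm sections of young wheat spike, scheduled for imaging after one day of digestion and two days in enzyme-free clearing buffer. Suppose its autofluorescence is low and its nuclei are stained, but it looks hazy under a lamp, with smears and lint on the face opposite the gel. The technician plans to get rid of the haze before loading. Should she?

She should. Appearance misleads when the thing being seen is the wheat tissue itself. Young wheat inflorescence sections remain visible after days of clearing and still yield good MERFISH data, which is why they are cleared for a set time, inspected by fluorescence and imaged without waiting for transparency.

Here the haze lies on the outside of the glass. Smears and lint are dirt in the light path, where they scatter light and degrade the image. The ordinary practice of cleaning until the haze is gone therefore applies.

1. Put on clean gloves and hold the slide by its edges. Tilt it under the lamp to locate the marks on the outer face.
2. Keep the gel wet throughout, and let nothing touch the side that carries it.
3. Moisten a fresh piece of lens tissue with the cleaning solvent specified in the instrument's guide. Apply the solvent to the tissue, so that none runs around the edge of the glass onto the sample.
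4. Wipe the outer face in one direction, using light pressure because the glass is thin. Take a fresh piece for each pass to avoid spreading the dirt.
5. Let that face dry and examine it in reflected light. Repeat the wiping if any streaks or fibers remain.
6. Assemble the flow chamber as usual, then look at the exposed glass once more and remove any marks left by handling.

Judge the cleaning by the glass surface alone. The outlines of the spike sections will still show within the gel when the slide is spotless, and they call for no further treatment. Nor does this slide need extra photobleaching, since its background is already low. As soon as the outer face is free of smears and lint, load the chamber and start the run.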